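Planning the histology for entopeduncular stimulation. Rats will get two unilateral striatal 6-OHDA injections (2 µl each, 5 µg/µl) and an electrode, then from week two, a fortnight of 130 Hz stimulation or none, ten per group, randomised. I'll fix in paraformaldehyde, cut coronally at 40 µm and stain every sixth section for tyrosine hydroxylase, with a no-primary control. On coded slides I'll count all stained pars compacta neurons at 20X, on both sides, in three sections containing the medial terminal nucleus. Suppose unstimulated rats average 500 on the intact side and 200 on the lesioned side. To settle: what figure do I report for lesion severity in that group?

I start with 200 over 500, which leaves 40% of the intact count. Could three sections misrepresent that? Striatal 6-OHDA does not deplete the nigra evenly, and my sections, 240 µm apart, sample only its central stretch. But the medial terminal nucleus matches the level between sides and helps separate pars compacta from the more resistant ventral tegmental area. Since I am taking a ratio within a well-populated region, the unsampled ends would need very different losses to shift it much. If a third of the neurons lay there and their loss differed by 15 points, the overall figure would move by only five. That would still be a substantial partial lesion.

I also wonder about injured neurons that survive but stop expressing tyrosine hydroxylase. At four weeks some probably do, so I should name what I counted rather than claim that every missing cell has died.

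I would report a 60% loss of tyrosine hydroxylase-positive pars compacta neurons relative to the intact side, at the level of the medial terminal nucleus. For the final figure, I would calculate that percentage for each rat and give the group mean and spread.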